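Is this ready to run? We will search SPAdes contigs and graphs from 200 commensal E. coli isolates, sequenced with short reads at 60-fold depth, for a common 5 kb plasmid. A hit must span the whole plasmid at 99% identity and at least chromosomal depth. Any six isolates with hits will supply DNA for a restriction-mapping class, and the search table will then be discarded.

One might fear spurious matches to mobile elements, but your full-length requirement deals with those. I also notice that your two searches draw on one upstream computation. Such tests inherit the same omissions, so a double negative is hardly stronger than a single one. Specifically, SPAdes can leave an entire plasmid out of both contigs and graph although it is there in the reads. Anyone declaring isolates plasmid-free, or estimating prevalence, would have to return to those reads.

That may well happen in your collection, but it harms only conclusions that rest on negatives, and you are drawing none. You want any six carriers. An overlooked one simply stays in the freezer, and makes the ones you find no less suitable.

Run the search as written, without remapping or reassembling the negatives. Choose six isolates that meet your criteria and prepare their DNA for the class.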